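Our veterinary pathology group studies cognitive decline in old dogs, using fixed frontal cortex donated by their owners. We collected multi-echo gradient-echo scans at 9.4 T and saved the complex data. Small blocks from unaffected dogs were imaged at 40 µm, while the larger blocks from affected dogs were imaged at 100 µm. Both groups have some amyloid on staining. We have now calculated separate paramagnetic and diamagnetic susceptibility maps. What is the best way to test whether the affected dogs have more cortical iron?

Most people would average the paramagnetic map over gray matter and test the groups, reasoning that large voxels either preserve the mean or weaken both components. That is unsafe. In fixed amyloid-model mouse cortex, DECOMPOSE-QSM gives higher paramagnetic susceptibility (PCS) and lower diamagnetic magnitude (|DCS|) as voxels coarsen. Your affected dogs could thus appear to have more iron because of how they were scanned. The evidence is limited even in mice, and canine plaques or another algorithm may behave differently, so measure the effect in your own blocks.

1. Denoise the complex data and keep a common set of early echoes, roughly 3–15 ms. If possible, rescan trimmed pieces from a few affected dogs near 30 µm, since the shift may depend on plaque content.
2. Cut down the k-space of each fine scan to give 60, 80 and 100 µm voxels, holding its field of view constant.
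3. Take every version through unwrapping, background removal, inversion of each echo and decomposition, with kernels of equal physical size. This step is essential, because smoothing completed maps bypasses the reconstruction bias.
4. Outline equivalent gray matter, avoiding vessels, bubbles and cut edges. Graph PCS, |DCS|, net susceptibility and |DCS|/(|DCS|+PCS) by voxel size to learn the direction and size of each shift.
5. Verify that PCS and signed DCS add up approximately to the echo-averaged map. This tests consistency alone.
6. If you also want plaque loading, segment on DCS, check against manual outlines and divide plaque volume by region volume. Report plaque averages separately, because coarse images pick out the bigger deposits.
7. Compare affected and unaffected dogs using only the 100 µm reconstructions, with each dog counted once.

An excess of PCS that survives matching is worth pursuing. Stain the blocks for ferritin and amyloid before calling it iron, since neither map identifies a particular substance.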